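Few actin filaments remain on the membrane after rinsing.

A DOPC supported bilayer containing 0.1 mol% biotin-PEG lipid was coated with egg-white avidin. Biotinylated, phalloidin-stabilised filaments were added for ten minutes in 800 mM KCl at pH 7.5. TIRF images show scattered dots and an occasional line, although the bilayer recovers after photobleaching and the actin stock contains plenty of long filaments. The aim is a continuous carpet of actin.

The likely cause is the loading buffer. Lower its KCl to 50 mM before spending more actin.

High salt seems a safe way to reduce sticking because biotin binds so tightly, but that affinity counts only after a filament reaches the pocket. Positively charged avidin draws negatively charged actin to the membrane, and salt screens this attraction. Avidin's sugars may also obstruct the approach, though that is a hypothesis.

1. Match the buffer to the linker. Use 50 mM KCl for avidin, 0.5–1 M for acidic native streptavidin, and either 50 mM or 1 M for neutravidin.
2. Saturate a fresh bilayer with linker and rinse away the excess.
3. Using a cut tip, add stabilised filaments with one monomer in six biotinylated, to give 10–100 nM actin. Concentrated additions tend to leave tangles.
4. Wait about ten minutes and repeat until coverage stops rising, usually after two to five additions.
5. Rinse with five to ten chamber volumes of loading buffer.
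6. Compare TIRF with widefield. Stationary lines are fully attached, while dots may be filaments waving from a single anchor. Hovering over bare avidin calls for less salt, whereas hovering over a dense layer means the surface is full.
7. Load a parallel chamber whose linker was blocked with free biotin, because charge alone may hold actin on avidin. If many filaments stay, switch to neutravidin.
8. Confirm that the layer survives exchange into your imaging buffer.

The support for these pairings is largely qualitative and does not establish biotin specificity. For intermediate salt, another pH or charged lipids, compare blocked and unblocked chambers at a few KCl concentrations.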